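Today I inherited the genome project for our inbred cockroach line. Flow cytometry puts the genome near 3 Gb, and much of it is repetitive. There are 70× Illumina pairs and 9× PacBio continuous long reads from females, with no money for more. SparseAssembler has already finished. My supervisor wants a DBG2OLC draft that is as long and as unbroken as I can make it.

Above all, I must choose which contigs go in. I will plot their depth against length, centre on the cloud of long contigs, and keep those over 300 bp at roughly half to 1.5 times that depth. The nominal 70× would put my window too high.

Keeping everything feels safer, but these contigs are landmarks for matching long reads. Overly deep ones tie unrelated loci together, faint ones are often mistakes, and tiny ones say little. I may lose most of them and still get a bigger, better connected draft, because the long reads carry the omitted sequence.

Next I will use reads of 1 kb upward with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1 LD 0`. This approach has not been widely tested, so an identical unfiltered run will show whether N50 and total length really both rise.

Consensus gets the same contigs, followed by Illumina polishing. Before trusting the draft, I will inspect BUSCO and remapped pairs for duplication and misjoins.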